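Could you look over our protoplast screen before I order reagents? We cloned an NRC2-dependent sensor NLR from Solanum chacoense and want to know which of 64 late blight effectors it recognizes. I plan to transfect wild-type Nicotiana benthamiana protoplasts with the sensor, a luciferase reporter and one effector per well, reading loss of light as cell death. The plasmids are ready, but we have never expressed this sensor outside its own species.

First express the sensor without any effector in both wild-type and nrc2/3/4 knockout protoplasts, comparing each with reporter plus empty vector. A foreign sensor can switch on N. benthamiana's own NRC helpers, which would dim every well and hide real recognition.

If light falls only in wild type, replace the helpers. A weaker promoter may not stop the death, and adding a donor helper leaves the offending ones in place.

1. Clone the S. chacoense NRCs under 35S, beginning with NRC2.
2. Test each in knockout protoplasts, with and without your sensor. Keep one that preserves luminescence both ways, since donor helpers can also misfire.
3. Check that it supports death with a known compatible sensor and effector.
4. Screen in knockout protoplasts, putting reporter, sensor, chosen helper and one effector in each well. Compare against the same mix with empty vector replacing the effector.
5. Retest hits with an unrelated sensor and the same helper, which should leave cells alive.

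How often this mismatch occurs is unknown. If your sensor proves quiet and functional in wild type, keep your original design.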